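A microscopist who sees a protein overlapping a caveola, a tiny pit in the cell membrane, naturally assumes that it belongs there. Yet caveolae often adjoin pits coated with clathrin, and protein on those can blur into them. Labelling clathrin too reveals whether the association holds away from these neighbours. Any measurement that merges adjacent places can assign material to the wrong one.

Exercise

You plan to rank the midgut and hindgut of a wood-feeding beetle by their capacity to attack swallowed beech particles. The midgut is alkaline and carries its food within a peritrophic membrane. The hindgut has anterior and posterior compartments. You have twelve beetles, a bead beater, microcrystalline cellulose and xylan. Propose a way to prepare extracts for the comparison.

Solution
The space of interest, the lumen, directly adjoins another source of signal. Think of the lumen as the caveola, the epithelium as the clathrin pit, and homogenisation as the blur. Epithelial enzymes would be scored as attacking wood that they probably never touch.

How much this matters depends on the species. Limited evidence from one beetle puts about 80% of midgut activity in the wall, while hindgut activity is mostly luminal. Whole segments then favour the midgut although contents favour the hindgut.

Here the neighbour can be physically removed, so assay each region's contents apart from its wall. Open each segment and any peritrophic membrane in about 100 µL of cold, pH-matched buffer. Rinse out all particles without scraping, and only then disrupt the two fractions. Spin at 20,000 × g for 10 minutes at 4°C, and assay both the supernatant and a mild detergent extract of the pellet. Add these, sum the hindgut compartments, and rank the regions by luminal activity per gram of beetle.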